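Does a mutant change only what its designer intended?

Mutations meant to stop the enzyme ThsA sensing its signal can instead activate it and kill leaf tissue, possibly because the sensor also restrains the enzyme. The supposed negative control then looks like a positive one.

Zymomonas bacteria lacking ATP synthase's catalytic part seem a natural blank for measuring that enzyme's output. Unexpectedly, and inexplicably so far, their other ATP production suffers too. Both mutants have effects that their labels omit.

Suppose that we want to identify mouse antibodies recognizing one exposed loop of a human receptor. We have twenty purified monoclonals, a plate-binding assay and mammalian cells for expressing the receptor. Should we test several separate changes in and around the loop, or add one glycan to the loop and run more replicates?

Relying on one variant assigns all its effects to one cause, so the logic carries over, whatever the mechanism.

| Change | Intended loss | Extra effect |
|---|---|---|
| ThsA mutation | Sensing | Activation |
| Synthase deletion | One ATP source | Others impaired |
| Added glycan | Loop recognition | Neighbours possibly masked |

We might therefore overcount loop antibodies. This happens with HIV-1 BG505 Env, where filling a glycan hole at 289 also blocks neighbouring C3/V4 antibodies. Assignment there requires separate 241, 289 and 465 knock-ins alongside C3/V4 mutants.

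For our receptor, check the suspicion with several variants. Include a second loop change, changes on each adjoining surface and a distant-binding control antibody. Read the whole pattern, and leave glycan-only losses unresolved.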